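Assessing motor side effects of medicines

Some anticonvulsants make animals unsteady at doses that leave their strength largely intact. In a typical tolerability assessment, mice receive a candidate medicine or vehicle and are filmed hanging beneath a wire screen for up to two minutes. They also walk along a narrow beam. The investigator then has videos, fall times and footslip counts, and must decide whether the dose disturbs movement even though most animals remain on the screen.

An unsteady but strong mouse can hang as long as a normal one by keeping its feet attached and stopping frequently. A normal mouse explores, sometimes suspended by its forelimbs alone, probably because it can manage with less support. Counting every hindpaw detachment as an error can therefore make the vehicle group look worse and an impairing dose look harmless. The analysis should proceed as follows.

1. Conceal treatment identities from the observer and settle the definitions on coded pilot recordings.
2. Count occasions when the hindpaws leave the screen while the forepaws retain their hold. Interpret a higher count provisionally as better function. Keeping these events out of the error score matters more than any other step.
3. Make a separate tally of obvious failed grasps and losses of grip that lead immediately to a fall.
4. Count episodes of motionless hanging and add up their durations, interpreting increases as worse function. Begin with a minimum of about one second and fix it before the main scoring. Typical pauses may be under three seconds, so a longer minimum can hide the effect.
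5. List forelimb releases on their own, with no assumed direction.
6. Report latency and the number of animals reaching the time limit. When hang times differ, divide each count and the immobile time by seconds spent hanging.
7. Within each treatment group, compute Spearman correlations between these measures and beam footslips. Combining groups would let the drug effect itself generate a correlation. If releases go with more footslips or earlier falls, reconsider them as failures.

The basis for this scoring is limited experience with ataxic mice, so the last step is essential when extending it to drug effects. Releases have not been shown to be voluntary. Fatigue or reduced exploration, including that caused by sedation, can produce the same pattern as incoordination. At doses that cause marked weakness, dangling hindlimbs may indicate real impairment, and latency may be the more useful measure.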